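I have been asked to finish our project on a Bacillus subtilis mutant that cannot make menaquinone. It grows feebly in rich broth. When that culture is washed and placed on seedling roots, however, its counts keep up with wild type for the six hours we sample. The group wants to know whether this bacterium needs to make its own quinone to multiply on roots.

First I need an inoculum with little quinone to spare. Broth may supply some, washing leaves it in the membrane, and each molecule is reused. An eightfold surplus would pay for three doublings, perhaps my whole assay. Feeble growth in broth doesn't exclude this, since life on roots may demand less.

I'll confirm the requirement in defined medium, then titrate menaquinone down until yield falls but viability holds. Both strains get precultured at that dose and at an ample one. All four cultures go onto roots with and without added menaquinone, at a separately titrated rescue dose. I'll score attachment by itself, calculate log2(final count/attached count), and sample longer to catch a plateau.

If only the depleted mutant stalls and supplementation restores it, stored quinone probably hid a need for synthesis. Failed rescue would send me to check starvation damage, delivery and pathway intermediates. Only if depleted cells match wild type for many generations will I call the step dispensable. The precedent is narrow and indirect, so these controls must decide it for Bacillus.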